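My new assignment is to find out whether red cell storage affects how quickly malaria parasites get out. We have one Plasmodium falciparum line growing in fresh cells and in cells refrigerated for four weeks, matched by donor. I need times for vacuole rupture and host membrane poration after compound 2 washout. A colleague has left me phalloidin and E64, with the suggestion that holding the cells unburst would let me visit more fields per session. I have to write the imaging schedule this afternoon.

More fields would be welcome, but my answer is a time, so it has to come from dishes without E64. Vacuole rupture and poration still happen under that drug, yet they can take around twice as long and become much more scattered. I would be building my schedule around delayed cells. Nor can I assume that the delay is equal in fresh and stored blood. If storage affects a step that depends on cysteine proteases, E64 could shrink the very difference I am looking for.

I will hold both cultures in 1 µM compound 2 for five hours, staggering them so that the arrests match. Each will be washed into 37°C medium with phalloidin and no E64, and that wash is time zero. Filming will always begin at four minutes. The first movies will run to about 30 minutes, and I will set the final window to cover the slower culture, going longer if cells are still bursting.

For vacuole rupture, I will watch in DIC for the abrupt drop in contrast as the merozoites sharpen and start moving. Phalloidin should enter only seconds before the host cell bursts, so I need fast frames, even at the cost of fields. When I miss entry, the burst gives me its upper bound.

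Cells that are already ruptured in frame one stay in the data as four minutes or earlier. I will also report the share that never ruptures, and confirm any odd-looking egress in schizonts that have had no PKG inhibitor.

The E64 gets its own dishes, to show whether stored cells porate at all. Experience with the delay is mixed across labs, and support for masking is slim, so I should check both here. Over independent experiments, I will compare vacuole rupture times, and the stored-minus-fresh difference, with and without the drug. I will not convert between conditions with a fixed factor.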